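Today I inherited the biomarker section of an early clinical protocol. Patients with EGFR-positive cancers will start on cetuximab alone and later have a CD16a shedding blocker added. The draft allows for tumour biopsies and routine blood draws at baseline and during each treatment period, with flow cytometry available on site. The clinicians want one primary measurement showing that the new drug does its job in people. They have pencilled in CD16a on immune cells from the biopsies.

I should make blood NK cells the primary measurement and keep the biopsies exploratory. In humanised mice, an effective combination can leave tumour NK cells and macrophages with less CD16a, probably because production and internalisation also shift there. A dim biopsy could therefore make us abandon a drug that is stopping cleavage.

I need fresh anticoagulated samples, stained promptly in the cold with a CD16 clone that the drug does not obstruct. For humans, I will gate live CD45⁺CD3⁻CD56⁺ singlets, exclude myeloid cells and keep CD16 out of the definition. A fluorescence-minus-one control will set the boundary for calculating the percentage of NK cells that are CD16a-positive.

Within each patient, I first want to see that percentage fall from baseline on cetuximab, then recover when the blocker is added. Without the fall, I cannot claim rescue.

I am extrapolating from thin mouse evidence, so we should check both changes in the first patients before fixing thresholds. My fallback is PMA stimulation of their NK cells, looking for retained surface receptor and less soluble receptor with the drug.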